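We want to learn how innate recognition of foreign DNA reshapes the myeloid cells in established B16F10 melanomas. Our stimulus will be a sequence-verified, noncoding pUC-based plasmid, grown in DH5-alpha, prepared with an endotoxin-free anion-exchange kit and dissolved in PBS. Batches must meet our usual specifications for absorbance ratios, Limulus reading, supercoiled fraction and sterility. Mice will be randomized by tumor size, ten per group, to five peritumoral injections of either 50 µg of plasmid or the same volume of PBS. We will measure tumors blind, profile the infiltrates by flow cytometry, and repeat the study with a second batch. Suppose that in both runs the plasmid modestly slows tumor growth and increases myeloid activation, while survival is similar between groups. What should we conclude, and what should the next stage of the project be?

We would have a reproducible effect of the plasmid preparation, and we need to decide how much of it belongs to DNA. Randomization and blind measurement make allocation or observer bias unlikely, while PBS accounts for the injury of five injections. Similar survival is no contradiction, since a modest delay in a tumor as fast as B16F10 could easily go undetected with ten mice per group. An expressed product is also an unlikely explanation for a verified noncoding construct.

But what else arrives with 50 µg of plasmid from E. coli? The kit and Limulus reading argue against substantial endotoxin. They say much less about lipoproteins, peptidoglycan fragments or residual RNA, and neither sterility nor absorbance ratios exclude active traces of those. Any of them could activate myeloid cells and slow a tumor slightly. A second batch made the same way would probably carry the same passengers, so replication does not settle this. Bacterial chromosomal fragments trouble us less because they are still foreign DNA.

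DNA remains the likeliest cause, given the unmethylated CpG motifs in pUC. We could move straight to TLR9 or STING knockouts, but those are costly and also alter responses to DNA released by dying tumor cells. Destroying the DNA in our own preparation asks the question more directly.

For now, we should conclude that the preparation modestly slows growth and activates myeloid cells, with no demonstrated survival benefit. Next we split one batch into DNase-digested and mock-digested portions and repeat the study alongside vehicle containing identically inactivated enzyme. We confirm on a high-percentage gel that even short fragments are gone, and do not repurify, which could remove the contaminants in question. If digestion abolishes the effects while the mock digest retains them, we move on to the sensor and responding cells. Whatever activity survives digestion cannot yet be credited to DNA recognition.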